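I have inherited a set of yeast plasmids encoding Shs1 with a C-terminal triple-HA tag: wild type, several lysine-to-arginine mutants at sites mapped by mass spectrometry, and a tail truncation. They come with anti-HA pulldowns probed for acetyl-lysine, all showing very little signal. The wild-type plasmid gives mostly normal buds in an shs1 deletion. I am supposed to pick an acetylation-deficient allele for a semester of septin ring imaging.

Every construct, including the wild-type reference, has a tag on the Shs1 C terminus. GFP in that position greatly reduces detectable acetylation, and triple HA apparently does too. If my reference has already lost most of its signal, I cannot tell which mutation removes it. Normal buds do not show that acetylation is intact.

The essential change is to test untagged alleles and recover them through a partner.

1. I will remake the plasmids without HA and put them into an shs1 deletion strain carrying Cdc11-GFP. Empty vector will identify the Shs1 band by its absence, and a Cdc11-GFP strain with chromosomal SHS1 will provide the native reference.
2. I will capture the complexes on anti-GFP beads and wash with 300 mM sodium acetate and 0.5% NP-40, keeping the septins together.
3. Each eluate will supply a silver stain and blots. I will use 7.5% gels to resolve Shs1 from Cdc3 and locate the truncated protein separately, since it could overlap another septin.
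4. I will probe with two independent acetyl-lysine antibodies, because one may see sites that the other misses.
5. For each allele, I will calculate acetyl signal divided by recovered Shs1, then express that relative to untagged wild type.
6. I will choose an allele only if that value falls reproducibly while the protein still joins the complex.

There may be no suitable point mutant, since mapped lysines need not account for the Western signal. The truncation also needs care. The tail may be required for acetylation elsewhere in Shs1, so losing the signal with it would not locate the sites.

The evidence for the tag effect is unquantified, and poorer recovery could explain part of the HA effect. I will therefore include wild-type Shs1-HA in the Cdc11 pulldowns and compare its ratio directly. For imaging, the fluorophore stays on Cdc11.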